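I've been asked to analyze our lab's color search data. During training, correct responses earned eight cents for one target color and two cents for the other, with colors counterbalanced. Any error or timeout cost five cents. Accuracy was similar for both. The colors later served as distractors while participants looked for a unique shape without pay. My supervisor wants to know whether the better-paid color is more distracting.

The fine for misses makes me pause. It would matter if a color were supposed to be costly to attend to, because escaping a larger fine would turn its apparent loss into a reward. Here, though, both colors pay, and reward is what we're asking about. Correct minus missed is thirteen cents for one and seven for the other, which preserves the intended order. The schedule is fine. I'll calculate each participant's mean correct response time under each distractor color and run the usual paired comparison, reporting the difference with its confidence interval.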